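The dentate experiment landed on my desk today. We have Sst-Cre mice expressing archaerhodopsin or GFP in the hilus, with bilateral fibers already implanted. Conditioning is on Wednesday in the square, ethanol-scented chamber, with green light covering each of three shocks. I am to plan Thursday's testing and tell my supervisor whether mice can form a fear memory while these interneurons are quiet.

Most people would first return the mice to the square chamber, leave the laser off, and call low freezing a learning failure. But silencing disinhibits certain granule cells, probably biasing the memory toward them. Ordinary cues might miss a memory that renewed silencing would reveal. My plan therefore has to bring the light back.

Before conditioning, I'll run three minutes off and three on to see whether silencing alone causes freezing. I'll also reserve some opsin mice to be shocked without light. Evoked freezing in either check would point to a direct effect.

On Thursday, about 24 hours after training, each tethered mouse will visit the square chamber and a round arena with a new floor and odor, in counterbalanced order and without shocks. Somatostatin silencing can work in a novel arena, whereas other manipulations may need the training context. Since labs get different outcomes, I'll find out which applies here.

Each visit starts with two minutes off so generalized freezing can settle. Three minutes on follow, using Wednesday's fibers, wavelength, and power, and two minutes off test reversal. The ordinary laser-off test in the square chamber comes last.

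My score per mouse and context is percent freezing during light minus percent freezing in the opening period. I'll compare it with equally shocked and illuminated GFP mice and plot half-minute bins, expecting any onset within roughly a minute. The square chamber needs caution, because natural recall can hide an increase and silencing can interfere with that recall.

If natural recall is poor but light reversibly evokes freezing only in paired mice, I'll report a stored fear association, without claiming it includes the context. Recovery only in the square chamber suggests retrieval also needs that context. If nothing restores freezing, silencing is verified, and controls learned, I'll write "consistent with impaired formation or consolidation."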